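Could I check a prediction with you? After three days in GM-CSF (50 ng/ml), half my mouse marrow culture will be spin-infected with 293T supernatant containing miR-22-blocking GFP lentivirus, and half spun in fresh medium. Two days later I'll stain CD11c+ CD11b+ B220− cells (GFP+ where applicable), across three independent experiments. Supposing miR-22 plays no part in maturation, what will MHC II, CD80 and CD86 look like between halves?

The final signal is surface protein on selected cells, so it depends on both what the cells encounter and which are counted. At day three, both halves contain the same precursors and immature dendritic cells, with much of their MHC II held internally. Both are spun, so activation from handling should be shared.

Only one half then receives virions and 293T-conditioned medium, including vesicles, debris and residual plasmid DNA. These can trigger innate nucleic acid sensors and interferon release. MHC II then moves to the surface and is degraded more slowly, while CD80 and CD86 synthesis increases. Two days is ample for this response, which could equal or exceed the effect of a single microRNA.

At harvest, firmly adherent cells may be left behind, and activation can change which cells detach. At gating, the infected half also loses its GFP-negative cells, while the mock half keeps everything. Preferential transduction of less mature precursors could pull the reading down, but is unlikely to cancel the stimulation reliably.

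Even with no role for miR-22, the GFP-positive cells will therefore probably show higher MHC II, CD80 and CD86, often clearest for CD86, by an amount that depends on the viral preparation. This could recur in all three experiments and falsely suggest that miR-22 restrains maturation. The comparison needs a scrambled-sequence GFP lentivirus, prepared in parallel, used at matched dose and gated identically. Against that control, the markers should be similar if miR-22 plays no part.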